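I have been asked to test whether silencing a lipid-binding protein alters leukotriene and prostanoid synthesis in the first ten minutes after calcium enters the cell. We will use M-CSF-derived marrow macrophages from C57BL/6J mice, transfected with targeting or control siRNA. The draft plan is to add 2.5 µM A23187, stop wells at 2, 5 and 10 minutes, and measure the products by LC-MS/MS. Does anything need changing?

My first thought is about yield. In these cells, a 15-minute ionophore pulse gives substantially less cyclooxygenase and lipoxygenase product overall than 3 hours in 1% Staphylococcus aureus-conditioned medium. If I were surveying everything they can make, I would default to the medium and check both stimuli at both durations, since the ranking is not the same in every lab.

But my question concerns the first ten minutes after calcium entry. Ionophore lets calcium in at a moment I choose, and that is exactly the event I need. A larger total at 3 hours would not tell me whether the silenced cells start more slowly, and an early difference could have vanished by then.

So the job needs only ordinary care. I will confirm the knockdown, use equal cell numbers, and pair targeting and control siRNA within each mouse. I will include solvent controls, check viability, and stagger the additions so that every sample reaches ice-cold methanol and deuterated standards on time. I am going ahead with A23187 at 2, 5 and 10 minutes.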